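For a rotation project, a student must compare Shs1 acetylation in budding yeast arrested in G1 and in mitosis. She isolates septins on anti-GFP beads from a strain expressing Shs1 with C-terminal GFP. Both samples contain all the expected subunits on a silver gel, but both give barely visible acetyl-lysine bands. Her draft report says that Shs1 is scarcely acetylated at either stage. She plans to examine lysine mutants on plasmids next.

**1. The usual approach is to tag the protein of interest, but that can suppress the modification being sought. How does this affect her conclusion?**

It leaves the conclusion unsupported. Shs1 with C-terminal GFP carries much less detectable acetylation than native Shs1, so a real difference between stages could be hidden. A complete set of subunits demonstrates assembly only. Switching to triple-HA is no remedy, since that tag also seems to reduce the signal, although lower recovery may play a part. Distance from known sites offers no protection either, because the tail may be required for acetylation elsewhere in the protein.

**2. How should she repeat the experiment?**

The essential change is to keep Shs1 untagged and use Cdc11-GFP as bait. This partner recovers Shs1 well and runs apart from it. She should arrest the cells as before, purify under native conditions, and wash with 300 mM sodium acetate containing 0.5% NP-40, which the complex withstands.

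One portion of each eluate goes to a silver stain and the others to blots. She should use a 7.5% gel and see for herself that Shs1 is resolved from Cdc3. Ideally she will use two independent acetyl-lysine antibodies, as each detects its own range of sites. The quantity to compare between stages is the native Shs1 band's signal divided by the amount of Shs1 recovered. An unreactive bait band does not show that Cdc11 is normally unmodified.

**3. What must she check before moving on to mutants?**

She should establish that the band disappears when SHS1 is deleted, or identify it by mass spectrometry. Any tagged plasmid construct needs its normalized signal compared with that of untagged Shs1 first. She should not presume that mapped lysines account for the blot. Finally, the tag effect is unquantified and unexplained, N-terminal tags are untested, and tagging Cdc11 could have consequences of its own.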